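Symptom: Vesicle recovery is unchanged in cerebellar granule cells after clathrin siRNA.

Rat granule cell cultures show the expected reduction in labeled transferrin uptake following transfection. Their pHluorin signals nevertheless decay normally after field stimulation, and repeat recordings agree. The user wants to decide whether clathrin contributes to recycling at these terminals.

Most people first repeat the transferrin control, then declare clathrin dispensable. That control fails too early to prove adequate silencing. Hippocampal terminals retrieve well with three quarters of their clathrin removed, despite badly impaired uptake, but nearly stop with seven eighths removed, even when warm.

Push silencing to 90% or further, testing daily beyond 70%. Quantify clathrin staining against untransfected neighbors, subtracting background from both, and chart uptake and retrieval against the amount left. Claim tolerance only over that range. Reports vary between groups, so check the thresholds in granule cells.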